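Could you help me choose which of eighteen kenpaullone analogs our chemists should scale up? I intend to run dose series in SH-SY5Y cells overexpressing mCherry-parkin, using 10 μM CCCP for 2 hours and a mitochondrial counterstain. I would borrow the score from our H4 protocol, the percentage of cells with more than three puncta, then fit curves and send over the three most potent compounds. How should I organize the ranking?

Settle what goes on the y-axis first. That score detects kenpaullone in H4, but your cells can pack parkin into one or two large puncta, below your cutoff. Even mean count can miss kenpaullone's partial effect in SH-SY5Y, whereas intensity and area pick it up. My bet is that the clusters lose size and brightness while staying countable.

For every cell, calculate summed punctum area and the ratio of mean punctum fluorescence to mean fluorescence in the rest of the cytoplasm. Save the counts too. Let big clusters through the size filter, and report the share of cells without puncta, which have zero area and no ratio.

I suspect the analogs will behave like their parent, so pilot a few on at least three plates, comparing each measure's effect size across unstimulated, fully stimulated and partly inhibited wells. Should none resolve the partial response, my first try would be adjusting segmentation and timing.

Flag analogs that change mitochondrial clustering, as they might distort the ranking. Then, provided the pilot supports them, fit your curves to intensity and area and pick your three from those.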